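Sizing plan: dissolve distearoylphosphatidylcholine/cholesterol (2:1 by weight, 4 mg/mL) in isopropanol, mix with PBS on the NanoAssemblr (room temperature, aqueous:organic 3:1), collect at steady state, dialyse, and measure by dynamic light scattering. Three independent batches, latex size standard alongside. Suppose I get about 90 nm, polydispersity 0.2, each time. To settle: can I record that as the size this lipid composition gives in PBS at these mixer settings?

Let's start with what sets the size. As PBS dilutes the alcohol, the lipids come out of solution as bilayer fragments, which grow until they close into vesicles. The diameter therefore reflects how long they can grow and how readily they bend and fuse.

We might first worry about mixing at room temperature, well below DSPC's transition near 55°C. But 2:1 by weight is about equimolar, and that much cholesterol largely abolishes the transition. We are also assembling from solution, so provided the stock is fully dissolved, we shouldn't need heat.

Next we have the isopropanol, which is missing from the statement we want to record. It is tempting to leave it out because dialysis removes it, but the vesicles form in about 25% solvent. Isopropanol is less polar than ethanol or methanol and partitions more strongly into bilayers, so it changes when the lipids assemble and favours growth and fusion. Once we remove it, these rigid vesicles have no ready way to relax to some preferred diameter, and they keep the size they acquired.

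Would that be large enough to matter? A few nanometres would not be, but a change of alcohol could plausibly move the diameter by tens of nanometres, as a rough estimate. Our three batches share the same solvent, and the latex only checks the instrument, so neither would reveal this dependence.

So we can trust the 90 nm, but we can't record it as the size given by the composition, buffer and mixer settings alone. We should write “about 90 nm Z-average, polydispersity 0.2, prepared from isopropanol at 4 mg/mL”, adding the flow ratio, total flow rate, temperature and dialysis conditions. Ethanol or methanol would most likely give smaller vesicles. If we want the broader claim, we need to repeat the preparation with those solvents at matched concentration and settings.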